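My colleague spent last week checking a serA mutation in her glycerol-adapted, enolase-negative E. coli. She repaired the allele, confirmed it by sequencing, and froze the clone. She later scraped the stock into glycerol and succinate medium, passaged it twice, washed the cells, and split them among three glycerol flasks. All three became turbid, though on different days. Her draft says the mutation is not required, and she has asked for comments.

The conclusion does not follow yet, chiefly because the cells spent every passage with glycerol. Succinate permits growth without removing the advantage of a fresh serA mutation. Such suppressors could have become common before the flasks were inoculated, and washing would not remove them. The uneven timing fits that explanation, and flasks sharing one starter are not independent.

She should sequence the complete gene from each flask, since a different substitution can do the same job. If it is unchanged, she should retest isolates and sequence their genomes.

Above all, she should repeat the experiment with precultures in M9 containing xylose and 40 mM succinate. Roughly 5 to 10 mM xylose is sensible but unoptimized. She should streak the stock on glycerol-free agar, start about eight verified colonies separately, and skip the extra passages. Washed cells then need at least five days on glycerol, beside the identically prepared parent and supplemented viability controls.

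Why xylose helps is unknown, so running her old medium alongside is worthwhile. Uniform growth without new mutations would justify her sentence.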